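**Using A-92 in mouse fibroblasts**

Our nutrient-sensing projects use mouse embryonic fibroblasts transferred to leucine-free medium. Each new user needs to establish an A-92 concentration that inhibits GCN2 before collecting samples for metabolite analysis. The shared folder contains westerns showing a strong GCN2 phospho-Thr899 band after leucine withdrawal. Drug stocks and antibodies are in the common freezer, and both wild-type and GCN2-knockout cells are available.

1. Judge inhibition by phospho-Ser51 eIF2α divided by total eIF2α. Thr899 autophosphorylation can outlast substrate phosphorylation, so chasing that band invites overdosing or dismissing an effective drug.
2. Test vehicle and doubling doses, initially 1.25 to 20 µM, with and without leucine. Fed cultures reveal stress caused by A-92 itself.
3. Adopt the smallest dose that prevents the starvation-induced increase without raising the fed ratio, because more drug can restore Ser51 phosphorylation.
4. Compare with starved knockout cells, because reports are inconsistent and this behavior may differ in fibroblasts.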